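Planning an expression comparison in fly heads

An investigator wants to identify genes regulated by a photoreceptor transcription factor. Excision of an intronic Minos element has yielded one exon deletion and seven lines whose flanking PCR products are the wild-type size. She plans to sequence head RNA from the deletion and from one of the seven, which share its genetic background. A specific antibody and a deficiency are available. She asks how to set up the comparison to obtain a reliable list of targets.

The proposed control has been qualified by band size alone. A Minos line can have a complete excision and intact exons yet make no detectable protein, possibly because of a small intronic lesion far outside the amplicon. With such a control, the experiment would compare two mutants, and real targets would appear unchanged regardless of replication.

Before collecting RNA, stain homozygotes of all eight lines beside wild type and a confirmed null, checking that the null loses the signal. From unsaturated images, obtain S as photoreceptor intensity minus background. Then calculate (S_line − S_null)/(S_control − S_null). Choose a control that falls within the wild-type spread and has a normal phenotype, and verify loss of protein in the deletion.

Retain any normal-band line with reproducibly weak staining. Test complementation over the deficiency and cDNA rescue, then sequence its whole locus, including introns, against the parent and the verified control. It may provide an independent allele for confirming targets.

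The evidence for this hazard is a single allele, but staining costs little. Once the genotypes are verified, collect matched biological replicates and test for differential expression.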